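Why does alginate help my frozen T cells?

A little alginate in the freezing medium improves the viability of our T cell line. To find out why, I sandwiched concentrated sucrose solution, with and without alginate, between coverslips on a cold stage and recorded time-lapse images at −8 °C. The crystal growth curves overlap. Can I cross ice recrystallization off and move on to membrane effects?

Not yet, because your sandwiches lacked cells, and an additive that is inactive alone can inhibit recrystallization in their presence. Repeat your pair alongside washed cells with and without alginate, both at your freezing density, using the protective dose. At the same annealing time, divide grain size with alginate by grain size without it for each pair. A ratio with cells clearly below both one and the cell-free ratio indicates cell-dependent inhibition. Evidence for this effect is limited, so alginate may fail again, which would give you much better grounds for moving on.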